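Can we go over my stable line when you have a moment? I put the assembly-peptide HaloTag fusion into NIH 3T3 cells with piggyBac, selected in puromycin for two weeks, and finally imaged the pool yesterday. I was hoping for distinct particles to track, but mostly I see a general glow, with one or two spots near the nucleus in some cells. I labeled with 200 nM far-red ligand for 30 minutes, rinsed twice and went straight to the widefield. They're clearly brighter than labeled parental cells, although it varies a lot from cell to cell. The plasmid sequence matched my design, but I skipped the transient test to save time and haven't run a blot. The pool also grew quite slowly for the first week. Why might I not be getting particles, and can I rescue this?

My best bet is that the surviving cells express too little to assemble. Slow early growth could reflect loss of high expressers, though selection alone does that. HaloTag is also monomeric, and short β-sheet tags like Y15 seem to need oligomeric cargo for visible puncta. Alternatively, HaloTag may hinder assembly or be cleaved off, or widefield haze and motion may hide small particles. The perinuclear spots could be lysosomes or aggresomes.

First, relabel, wash for 30 minutes in dye-free medium, and image by TIRF or spinning disk at 10 to 30 ms, alongside fixed cells. If particles appear, try 1 to 5 nM ligand for tracking.

Meanwhile, run the transient test and a HaloTag blot. If only bright transients form particles, sort your brightest 5% or rebuild with doxycycline induction. If the fusion is cleaved or always diffuse, change the linker or peptide position. A Y15-like tag can assemble poorly at the extreme C-terminus, so put it first or follow it with HA. If it's already placed that way, try coexpressing tetrameric Azami-Green carrying the same peptide as a scaffold.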